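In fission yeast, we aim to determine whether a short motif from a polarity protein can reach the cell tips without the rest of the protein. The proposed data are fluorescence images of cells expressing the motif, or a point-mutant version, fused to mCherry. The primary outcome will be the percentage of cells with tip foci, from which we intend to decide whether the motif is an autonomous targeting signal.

Foci arise when whole fusion molecules accumulate at one site, so each image reflects the motif and its tag together. Losing foci in a mutant shows only that the motif is required. In liquid cultures of E. coli, the peptide TlsN passes such controls with mCherry but rarely forms foci with monomeric sfGFP. The effect is not established in yeast, so we will take the comparison that exposes it in bacteria as our starting point.

The primary analysis will use the motif on monomeric sfGFP bearing arginine 206. Two further groups will carry the dimerizing substitutions R206A and N149Y, each of which restores TlsN localization. All three will share a linker, vector and expression conditions.

We will calculate the percentage of tip-positive cells per culture. A comparison will count only if the full-length protein localizes with monomeric sfGFP, the unfused tags are diffuse, and the fusions are intact at similar levels.

Tip foci with the monomeric tag will qualify the motif as autonomous. If they appear in both dimerizing groups but not the monomeric group, we will classify it as sufficient when dimerized.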